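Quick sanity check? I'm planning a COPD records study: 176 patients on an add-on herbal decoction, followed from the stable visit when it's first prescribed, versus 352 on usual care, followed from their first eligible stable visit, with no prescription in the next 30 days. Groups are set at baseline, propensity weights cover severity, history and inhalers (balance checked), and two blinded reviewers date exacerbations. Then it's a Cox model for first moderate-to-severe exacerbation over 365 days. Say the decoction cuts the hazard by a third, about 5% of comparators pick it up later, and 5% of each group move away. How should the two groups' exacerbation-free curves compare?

If I imagine these curves coming out wrong despite good balance and blinded dating, I look first at what happens after baseline, which neither check covers. Comparators who later start the decoction still count as usual care. That is about 18 people, though. Even if they received the full benefit all year, the comparator hazard would fall by only about 5% of a third, or 1.7%, moving the hazard ratio from 0.67 to roughly 0.68. Later starts would matter less still. Switching would need to be several times commoner to matter, and it dilutes the benefit.

Next I wonder whether the start of the clock hands either group event-free time. Users are followed from the prescription, so their wait for it isn't credited to treatment, and both groups begin at a stable visit. The 30-day rule does look ahead, but it requires comparators to have no prescription, so their early exacerbations still count. It could distort things if it removed many patients whose prescriptions were prompted by an early flare. With prescribing at stable visits and so little later uptake, I'd expect few of those.

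Then there are the people who move away, about 9 users and 18 comparators. Censoring them misleads only if moving is strongly tied to impending exacerbation, particularly if that link differs between groups. With small, equal losses from relocation, I expect just a little lost precision.

So I'd expect the decoction group's weighted exacerbation-free curve to fall more slowly, separating gradually and staying above usual care through day 365, with a hazard ratio near 0.67 to 0.68. Under proportional hazards, its event-free fraction is about the comparator fraction raised to the power two-thirds. For illustration, if 50% of comparators remain exacerbation-free at a year, roughly 63% of decoction users should, give or take sampling error.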